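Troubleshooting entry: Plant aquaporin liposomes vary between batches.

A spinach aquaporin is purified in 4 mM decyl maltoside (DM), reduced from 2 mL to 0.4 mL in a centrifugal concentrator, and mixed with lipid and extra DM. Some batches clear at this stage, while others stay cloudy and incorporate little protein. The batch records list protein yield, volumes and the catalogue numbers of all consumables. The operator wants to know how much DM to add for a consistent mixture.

Detergent retention depends strongly on the concentrator and the starting concentration, and comparing micelle mass with the cutoff does not predict it. DM passes almost freely through a 50 kDa polyethersulfone (PES) Vivaspin but builds up in a 50 kDa cellulose Amicon. With the PES unit, expect about 4 mM free DM. Budgeting for 20 mM would leave the mixture short.

1. Look up each batch's device, membrane material and cutoff.
2. Spin protein-free 4 mM DM buffer identically in each type. Assay feed, retentate and filtrate, and confirm that the amounts balance.
3. Calculate the concentration factor, cf = (final − initial) / [(n − 1) × initial], where n is the fold concentration.
4. Estimate each batch's free DM as initial × [1 + cf × (n − 1)], and multiply by the retentate volume.
5. Add protein-bound DM, usually under two grams per gram of protein.
6. Add a stock volume of (target concentration × mixture volume − amount present) / (stock concentration − target concentration).

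Assay the real sample when possible, since abundant protein, lipid or fouling may increase retention.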